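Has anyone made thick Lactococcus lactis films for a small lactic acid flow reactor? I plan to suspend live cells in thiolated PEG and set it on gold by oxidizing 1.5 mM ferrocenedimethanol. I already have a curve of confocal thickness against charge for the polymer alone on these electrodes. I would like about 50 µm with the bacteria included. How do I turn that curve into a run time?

You need a new curve made with the bacteria present, and probably more mediator. Living cells appear to turn oxidized mediator back into its reduced form, allowing it to carry current repeatedly without linking PEG. Qualitatively, crosslinking rate follows oxidant supply rate minus competing consumption rate. When those nearly balance, a longer run reaches your target charge but leaves little film.

For E. coli on ITO, the trouble starts around 2 mM, even in fairly light suspensions. The explanation is inferred, and that number is not established for Lactococcus on gold, so find your own limit.

Try 5 mM at +0.8 V first. Then span 0.5–5 mM and 10–120 s at your working cell density, always allowing the same settling time. Tag about 0.1% of the PEG with a fluorophore, rinse, and image both gel depth and trapped cells. Plot each against integrated current, giving every concentration its own line. If a line stays low and flat, increase the mediator, since more voltage is unlikely to help. Once you are well clear of that region, vary the time to reach 50 µm.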